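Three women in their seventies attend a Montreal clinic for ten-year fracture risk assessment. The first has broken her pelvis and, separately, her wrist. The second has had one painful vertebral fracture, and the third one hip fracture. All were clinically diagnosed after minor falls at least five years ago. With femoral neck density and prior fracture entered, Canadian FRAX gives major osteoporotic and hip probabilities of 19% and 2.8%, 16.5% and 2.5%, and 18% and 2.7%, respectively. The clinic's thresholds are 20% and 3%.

1. Adjust for fracture number and site before applying thresholds. What does the first woman score?

Two old fractures require multiplying major fracture probability by 1.3 and hip probability by 1.7. She scores 24.7% and about 4.8%, exceeding both thresholds.

2. Do the others change?

The clinical vertebral fracture takes 1.3 on major fracture probability only, giving about 21%. The lone hip fracture stays unadjusted.

3. Why wasn't entering "yes" enough?

It hides the added risk of vertebral and repeated fractures, which bone density doesn't fully capture. These corrections remain approximate, with only internal validation.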